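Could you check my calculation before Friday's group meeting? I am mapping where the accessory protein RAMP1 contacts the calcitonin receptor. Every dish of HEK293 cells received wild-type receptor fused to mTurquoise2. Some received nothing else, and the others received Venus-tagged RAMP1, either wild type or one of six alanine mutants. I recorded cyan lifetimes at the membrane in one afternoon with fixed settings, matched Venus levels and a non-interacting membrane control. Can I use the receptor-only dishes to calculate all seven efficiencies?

Yes, you can. Separate baselines become necessary when the donor-tagged protein differs between samples, because even a remote substitution can shift its unquenched lifetime as much as FRET does. Your substitutions are all in the acceptor-tagged partner. The donor construct is identical throughout, so your receptor-only dishes from that afternoon already provide the matching reference for every pairing.

Calculate E = 1 − τDA/τD with amplitude-weighted lifetimes, taking τD from those dishes and τDA from each RAMP1 condition. Then compare the seven efficiencies with one another and with your membrane control as usual.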